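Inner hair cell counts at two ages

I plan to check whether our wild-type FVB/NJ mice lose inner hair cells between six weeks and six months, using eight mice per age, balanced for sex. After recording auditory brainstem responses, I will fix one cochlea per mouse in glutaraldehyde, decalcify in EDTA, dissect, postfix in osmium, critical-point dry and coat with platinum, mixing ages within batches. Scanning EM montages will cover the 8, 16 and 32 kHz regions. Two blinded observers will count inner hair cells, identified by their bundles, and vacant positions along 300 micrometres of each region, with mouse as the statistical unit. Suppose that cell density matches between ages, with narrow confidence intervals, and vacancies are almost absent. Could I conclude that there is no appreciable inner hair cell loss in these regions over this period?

Counting by scanning EM assumes that a bundle marks a cell and that a lost cell leaves either a gap or a lower density. Mouse inner hair cells suit this well, because they form a single row with distinctive bundles and are not replaced at these ages. A living cell can lose its bundle, but that would exaggerate loss, so it cannot explain your matching counts. Conversely, a bundle might briefly outlast a dying cell, but it is unlikely to persist long enough to hide months of accumulated loss.

Supporting cells could seal vacancies so neatly that observers miss them. However, you also count cells over a fixed length, and closing gaps would not restore their number. Shrinkage during critical-point drying does inflate density, but to conceal loss it would have to be greater in older tissue by just the right amount, while the scars also went unnoticed. With mature cochleae at both ages and mixed processing batches, that coincidence seems remote.

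The strain gives little reason for concern either. FVB/NJ mice are albino and carry a retinal degeneration mutation, but neither trait should break the link between a bundle and its cell. Synapses or hearing could deteriorate while the cells survive, although your claim concerns only survival, so even a shift in brainstem thresholds would not contradict it. As for sampling, each stretch holds roughly 35 cells, giving roughly 280 per region at each age. You could miss a rare small patch or damage at the extreme base, but narrow intervals across mice constrain appreciable loss in the regions you name.

Go ahead as planned. With matching densities and almost no vacancies, I am confident that the risk of concealed loss is low, and you could reasonably conclude that there is no appreciable inner hair cell loss in the 8, 16 and 32 kHz regions of these mice between six weeks and six months.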